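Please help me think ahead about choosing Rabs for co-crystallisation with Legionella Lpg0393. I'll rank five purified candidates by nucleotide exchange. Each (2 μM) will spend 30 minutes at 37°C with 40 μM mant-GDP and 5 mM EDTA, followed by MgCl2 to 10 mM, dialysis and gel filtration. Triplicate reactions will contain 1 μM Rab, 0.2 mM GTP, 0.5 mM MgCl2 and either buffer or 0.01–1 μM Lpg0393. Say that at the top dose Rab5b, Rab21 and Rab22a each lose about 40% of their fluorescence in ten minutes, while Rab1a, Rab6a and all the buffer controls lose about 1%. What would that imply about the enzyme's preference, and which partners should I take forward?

Mant-GDP fluorescence falls when the nucleotide leaves the Rab and excess GTP takes its place. A 40% fall against 1% in buffer therefore indicates enzyme-stimulated release, and the stable controls argue against bleaching or spontaneous protein decay.

The negatives deserve a thought, because Rab1a and Rab6a would also look flat if they had failed to load. However, EDTA with a twentyfold excess of mant-GDP at 37°C is an effective way to load Rabs, and magnesium then locks the nucleotide in. Dialysis and gel filtration remove free label, so a failed preparation would be conspicuously dim. Partial loading would reduce the signal without turning a 40% fall into 1%. Provided the starting intensities are comparable, this is unlikely to explain the result. Adding excess EDTA at the end of a run would cheaply confirm that the label is releasable.

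The other issue is ranking the three positives. Released mant-GDP still fluoresces, so a 40% loss may represent most of the available amplitude, and similar ten-minute values could conceal rates that differ severalfold. That could change their order, but not their separation from the other two. Fit the time courses and compare the slopes of observed rate against Lpg0393 concentration.

The result would imply that Lpg0393 is an exchange factor with a preference for the Rab5 subfamily, to which all three responders belong, and has little or no activity on Rab1a or Rab6a under these conditions. Take Rab5b, Rab21 and Rab22a forward, prioritising by fitted efficiency and by how well each behaves when concentrated. Exchange factors generally bind nucleotide-free Rabs most tightly, so form the complexes with EDTA or alkaline phosphatase treatment, and set up trays with those that co-elute stably on gel filtration.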